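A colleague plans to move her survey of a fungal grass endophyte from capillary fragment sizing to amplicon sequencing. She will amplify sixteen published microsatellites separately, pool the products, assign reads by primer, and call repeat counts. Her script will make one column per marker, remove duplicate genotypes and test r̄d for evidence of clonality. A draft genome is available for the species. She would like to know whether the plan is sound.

Two named markers can cover one stretch of DNA, however their alleles are read. This occurs in one fungal panel and is a risk in hers, since sorting reads by primer would still yield two columns. Treating those as independent would likely overstate r̄d, though how much is unclear.

She should first blastn all sixteen against the draft. If any overlap, she should try keeping one per cluster, then rebuild genotypes, remove duplicates again and run 999 permutations. With that addition she can proceed, preferring the pruned answer if it differs and noting possible lost power.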